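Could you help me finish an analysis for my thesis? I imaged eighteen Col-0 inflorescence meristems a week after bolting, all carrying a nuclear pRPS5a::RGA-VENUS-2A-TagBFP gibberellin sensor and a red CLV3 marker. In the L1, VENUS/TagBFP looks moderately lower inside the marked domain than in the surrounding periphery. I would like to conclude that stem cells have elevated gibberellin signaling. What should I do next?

Measure how much of that dip appears without degradation. Degron-free VENUS-2A-TagBFP under pRPS5a also reads lower centrally, so your present comparison can overstate stem-cell signaling.

Grow a matched nuclear, degron-free line beside your sensor, image both identically, and map their L1 ratios centered on CLV3. Express each plant's central ratio as a fraction of its peripheral ratio. Divide the average sensor fraction by the average control fraction, and bootstrap both sets of plants. Draw your conclusion only if the interval sits clearly below one. Otherwise, your thesis should leave the question open.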